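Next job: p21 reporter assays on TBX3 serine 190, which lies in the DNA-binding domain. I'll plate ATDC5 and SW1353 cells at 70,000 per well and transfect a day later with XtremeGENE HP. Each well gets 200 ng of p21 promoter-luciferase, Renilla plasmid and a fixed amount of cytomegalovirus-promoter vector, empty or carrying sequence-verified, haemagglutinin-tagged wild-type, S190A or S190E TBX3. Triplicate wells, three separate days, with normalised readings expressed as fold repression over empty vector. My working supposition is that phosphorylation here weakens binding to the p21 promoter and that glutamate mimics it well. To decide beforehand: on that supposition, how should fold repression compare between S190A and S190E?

Fold repression reflects both how much TBX3 is present and how well it works. A substitution in the DNA-binding domain could change stability, and sequence verification won't reveal that. To reverse your expected order, though, S190E would need to accumulate enough to overcome its weaker binding, or S190A would need to be substantially depleted or misfolded. With the same vector and tag, and a conservative alanine substitution, neither is the likeliest outcome. An anti-HA blot of parallel lysates will show whether abundance contributes to the gap.

The supposedly neutral components could also affect the reading. The cytomegalovirus promoter can compete for transcription factors, and the lipid reagent and DNA can stress cells and raise p21 promoter activity, but these are matched across wells, including the empty vector. TBX3 might repress the Renilla promoter too. That would compress the difference, but erasing it would require Renilla to respond about as strongly as the p21 target, which is unlikely and would show in the raw counts.

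On your supposition, S190A should give greater fold repression than S190E in both lines. S190A cannot be phosphorylated at this site and should retain binding, giving low normalised luciferase. S190E should bind poorly, giving higher luciferase and a fold repression closer to one, though not necessarily reaching it. Wild type should lie between them, close to S190A if little of the overexpressed protein is phosphorylated. The size of the gap may differ between ATDC5 and SW1353, but its direction should be the same.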